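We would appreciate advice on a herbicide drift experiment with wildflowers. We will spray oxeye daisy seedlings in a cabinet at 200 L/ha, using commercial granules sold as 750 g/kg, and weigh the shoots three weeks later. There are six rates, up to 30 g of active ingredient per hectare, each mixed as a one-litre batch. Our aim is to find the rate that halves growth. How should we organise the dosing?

Begin by sending three representative portions of the granules for validated chromatographic analysis against a certified standard, with recovery checks. Even fresh products can depart from their declared strength, occasionally by a quarter or more. How often is poorly documented, and only an assay will tell you about yours. Mixing from 750 g/kg would carry any discrepancy into all six rates, giving a tidy growth curve in the wrong place. Weak granules would make the daisies seem more tolerant than they are.

With the result in hand, weigh product (g) = 1000 × target rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × assayed content (g/kg)]. For your highest rate, that is 150 divided by the assayed content.

On spraying day, take an aliquot of each stirred mixture as it enters the sprayer and have it analysed. If there is a queue, freeze the aliquots with spiked stability controls. Promptly weigh discs sprayed at seedling height before, during and after the run, counting each µL/cm² as 100 L/ha.

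Fit shoot mass against delivered g/ha, which is the analysed concentration (g/L) multiplied by the measured deposit (L/ha).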